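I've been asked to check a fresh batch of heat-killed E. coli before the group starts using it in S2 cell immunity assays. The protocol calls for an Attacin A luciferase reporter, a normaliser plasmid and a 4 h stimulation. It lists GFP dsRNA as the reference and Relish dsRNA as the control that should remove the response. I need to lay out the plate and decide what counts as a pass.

Seeing Relish listed as a control makes me stop and think about when that goes wrong. The trouble comes in Toll assays, where it is expected to do nothing. In one S2 stock, and possibly others, Relish dsRNA cuts the Drosomycin reporter's response to Spätzle while Imd dsRNA leaves it alone. Not every lab sees this, so for that assay I would test our cells and start with Imd as the negative control and MyD88 as the blocker.

My plate, however, measures Attacin A after E. coli stimulation. That is an Imd pathway response, and Relish is the transcription factor that drives it. I want this knockdown to suppress the signal, and nothing in my conclusion requires it to spare Toll. The protocol is fine as written.

I'll run GFP and Relish dsRNAs in triplicate with no bacteria, the current batch and the fresh batch, then divide each reading by its normaliser. I'll pass the fresh batch if it induces about as well as the current one and Relish dsRNA suppresses that induction.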